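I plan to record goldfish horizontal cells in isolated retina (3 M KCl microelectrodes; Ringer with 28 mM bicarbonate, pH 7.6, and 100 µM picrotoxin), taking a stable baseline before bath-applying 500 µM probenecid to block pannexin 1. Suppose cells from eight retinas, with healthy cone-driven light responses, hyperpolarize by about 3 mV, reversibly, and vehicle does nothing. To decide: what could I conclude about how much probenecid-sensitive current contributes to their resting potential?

My first thought is that closing a channel with a reversal potential near zero should hyperpolarize the cell, so 3 mV fits. But a horizontal cell's dark potential is set largely by glutamate from cones, and the healthy light responses tell me that this input is still operating.

Pannexin 1 at horizontal cell dendrites is implicated in feedback to cones, through extracellular current flow and ATP-dependent control of cleft pH. Blocking it can therefore shift the cone calcium current and change glutamate release, and picrotoxin leaves these routes intact. Could that be large enough? Removing glutamate input hyperpolarizes these cells by tens of millivolts, so a change of roughly a tenth could produce my entire effect. Altered release could also oppose a larger direct effect, so 3 mV isn't even an upper bound.

I also wonder about probenecid acidifying the bath, but 0.5 mM acid against 28 mM gassed bicarbonate shifts pH by only about 0.01, which is too little to be a likely explanation.

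I could conclude that probenecid causes a net 3 mV hyperpolarization in the intact circuit, but not how much the cells' own probenecid-sensitive current contributes. For that, I would measure the current under voltage clamp near the dark potential, in dissociated cells or with glutamate input blocked, and relate it to the cells' normal input conductance.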